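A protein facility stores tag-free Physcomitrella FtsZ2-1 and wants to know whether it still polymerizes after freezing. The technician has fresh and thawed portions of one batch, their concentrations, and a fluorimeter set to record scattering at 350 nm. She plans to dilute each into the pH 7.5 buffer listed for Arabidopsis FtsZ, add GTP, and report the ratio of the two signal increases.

Run both portions in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

The reason follows from mass balance:

available protein = total protein − aggregated protein.

GTP builds filaments from the available pool. Near neutrality, moss FtsZ2-1 aggregates, as does FtsZ1-2, and raising KCl also precipitates them. The planned ratio would therefore confound freezing damage with losses caused by dilution into the buffer. Alkaline glycine with modest salt preserves the pool. Support for this is qualitative, so spin a GTP-free aliquot and check that the protein stays dissolved.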